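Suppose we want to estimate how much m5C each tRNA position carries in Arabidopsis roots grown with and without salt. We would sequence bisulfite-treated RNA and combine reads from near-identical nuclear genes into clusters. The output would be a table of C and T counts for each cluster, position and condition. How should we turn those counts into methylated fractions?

List the base each expressed cluster member encodes, and wherever C and U are mixed, withhold both the m5C call and any dilution correction until you know which members supply the Cs. The reason follows from how the counts are made.

Take N reads covering a position, and let f be the share from members encoding C. If a fraction m of those resists bisulfite, they yield N·f·m reads with C. The remaining N·(1−f) reads come from members encoding U. These should read as T, but if they read as C at a rate e, they add N·(1−f)·e. Adding the two and dividing by N, with other miscalls ignored, gives

R = C/(C+T) ≈ f·m + (1−f)·e.

With C in every expressed member, R estimates m directly, subject to routine checks on stem conversion and 5′ trimming. At a mixed position, the tempting correction gives

R/f ≈ m + e·(1−f)/f.

If f were one quarter and e one tenth, entirely unmethylated roots would appear 30% methylated. A change in e or f under salt could also imitate a change in methylation.

Such misreading is the suspected source of C retention at position 20 of zebrafish Met-CAT in TGIRT libraries. It has not been established in plants, but the precaution costs little.

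To separate the terms, divide RNA from each condition among untreated, AlkB-only and AlkB-plus-bisulfite libraries. Try assigning reads to members through differences that survive conversion, leaving out the queried base and every other C/T difference. Estimate f from those assignments, then count Cs at the site within each group. Measure e for each cluster and condition separately, and use R/f only where U members read almost entirely as T.

Where U members give C without bisulfite and are the only ones giving it afterwards, record an artefact. Where C members hold their C amid converted neighbours, check for residual m3C and validate the site independently. Where members are inseparable, record unresolved C retention and leave the site out of the salt comparison.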